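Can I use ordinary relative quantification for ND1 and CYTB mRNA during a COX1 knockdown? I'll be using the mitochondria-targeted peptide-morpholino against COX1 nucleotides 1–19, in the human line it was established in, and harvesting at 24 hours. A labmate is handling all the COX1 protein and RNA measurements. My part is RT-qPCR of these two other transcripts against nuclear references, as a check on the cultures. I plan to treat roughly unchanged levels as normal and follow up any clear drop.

Yes, both the calculation and your reading of it are fine.

Assuming stable RNA goes wrong with this reagent when the RNA is COX1 itself, which is rapidly depleted in that line. Long treatments also need care, as other mitochondrial transcripts slip slightly by 72 hours. You are measuring untargeted transcripts at 24 hours, comfortably inside the roughly 48 hours for which they stay level.

So do the usual thing:

1. Harvest replicate treated and control cultures together. Make sure they received equal Endo-Porter, and use peptide alone as the baseline.
2. Extract the RNA and digest it with DNase. Include reactions without reverse transcriptase, since these genes have no introns and leftover mitochondrial DNA will amplify.
3. Reverse-transcribe equal amounts, and amplify ND1, CYTB and your nuclear references with validated primers.
4. For each sample, subtract the mean reference Ct from the Ct of the transcript of interest to get ΔCt.
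5. Subtract the mean control ΔCt to get ΔΔCt. With amplification efficiencies near 100%, relative abundance is 2^(−ΔΔCt).
6. Expect values near one. If there is a clear, reproducible fall, check toxicity and mitochondrial DNA, just as you intended to follow it up.

Your values need no adjustment for whatever your labmate finds for COX1. Nor do you need a ribosome inhibitor control. Labs see different COX1 mRNA responses to those drugs, so your labmate should check the response locally if using one, but your comparison doesn't depend on it.

Run the plate as planned, and report level ND1 and CYTB as the normal result.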